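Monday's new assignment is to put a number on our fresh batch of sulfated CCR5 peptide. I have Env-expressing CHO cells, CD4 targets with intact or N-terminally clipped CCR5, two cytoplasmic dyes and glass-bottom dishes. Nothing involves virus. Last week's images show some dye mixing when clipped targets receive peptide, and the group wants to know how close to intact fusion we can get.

Each rescued cell comes from quick peptide binding followed, apparently, by hours of peptide-dependent engagement of clipped CCR5. Going straight to 37°C probably inactivates Env too soon, and waiting without peptide won't advance engagement. I'll therefore include 200 μM from mixing onward, hold for two hours at the warmest nonfusing temperature, around 27°C, then allow two hours at 37°C. Only my intact dishes get held at 18°C, which is too cold for the clipped receptor. Since the timing evidence covers one Env, I'll check mine against late-addition and no-hold dishes.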